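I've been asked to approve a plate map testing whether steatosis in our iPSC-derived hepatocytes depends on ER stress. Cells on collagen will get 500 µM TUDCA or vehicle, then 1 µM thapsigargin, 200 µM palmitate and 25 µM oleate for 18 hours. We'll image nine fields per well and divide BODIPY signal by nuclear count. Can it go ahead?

The usual fear is that fewer cells will pass for less fat, but dividing by nuclei covers that.

I'm less comfortable seeking a decrease under conditions built for the largest possible signal. Such conditions often push a response by several routes, and relieving one may barely register.

Our fatty acids would give more than half the staining with no thapsigargin present. That can't be the whole explanation, and perhaps the chaperone is also overloaded, but TUDCA rescue seen at 0–50 µM palmitate can vanish at 200 µM. I could wrongly report that ER stress contributes nothing.

I'll redraw the map with 0, 50, 100 and 200 µM palmitate, holding oleate at 25 µM. Each load gets fatty acids alone, plus TUDCA, plus thapsigargin, and plus both, so I can see what the stressor adds. Carrier and single-drug controls bring that to 57 wells in triplicate. I'll name 0 and 50 µM as the primary comparisons.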